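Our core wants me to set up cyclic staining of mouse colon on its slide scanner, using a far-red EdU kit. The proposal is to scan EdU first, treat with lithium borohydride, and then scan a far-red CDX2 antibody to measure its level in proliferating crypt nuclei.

I can't assume far-red will be empty. Clicked AZDye 488 survives two borohydride treatments in mouse intestinal paraffin sections, and this dye might also persist and inflate CDX2. I'll scan one clicked section carrying a Cy3 control, bleach, and rescan before restaining, at both the EdU and CDX2 settings. If Cy3 remains, I'll repeat with fresh reagent. EdU nuclei must reach background at the CDX2 settings before I reuse their channel. Until they do, far-red stays with EdU, and I'll put CDX2 in Cy3.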